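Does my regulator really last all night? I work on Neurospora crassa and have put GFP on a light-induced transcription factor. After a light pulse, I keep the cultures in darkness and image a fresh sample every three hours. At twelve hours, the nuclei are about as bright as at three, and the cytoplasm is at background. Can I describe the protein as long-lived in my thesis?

Not yet. GFP resists degradation, so your factor could be disappearing while its tag shines on. Released GFP seems to stay nuclear in Trichoderma, and you shouldn't assume it escapes in Neurospora.

Freeze mycelium alongside each image, extract cold with protease inhibitors, and run an equally loaded anti-GFP Western blot covering full-length fusion through free GFP (27 kDa). A shrinking full-length band beside steady fluorescence means the images overstate what remains. For lifetime, repeat with cycloheximide, starting around 50 µM, to block replacement. With images alone, write only that nuclear fluorescence persisted.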